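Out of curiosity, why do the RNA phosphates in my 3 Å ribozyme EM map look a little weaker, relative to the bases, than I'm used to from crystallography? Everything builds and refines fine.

That's normal, and it comes from electrons and X-rays seeing different things. X-rays scatter from electron density, so phosphorus, with 15 electrons and four oxygens around it, is a beacon. Electrons scatter from electrostatic potential, which grows more slowly with atomic number, so phosphorus stands out less against carbon and nitrogen.

Charge adds to the difference. The phosphate's negative charge lowers the local potential, especially at low and medium resolution, while the neutral bases stay strong. The same effect contributes to the weak aspartate and glutamate side chains in protein EM maps, although radiation damage also matters there. The backbone is often a little more mobile than the stacked bases too, but that is also true in crystals.

Since everything builds and refines well, there is nothing to fix. Most refinement programs use neutral-atom scattering factors, so expect the phosphate B factors to run slightly high as they absorb the difference, and leave the occupancies at one. The effect works in reverse for cations, so bound magnesium can look stronger than your crystallographic instincts would suggest.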